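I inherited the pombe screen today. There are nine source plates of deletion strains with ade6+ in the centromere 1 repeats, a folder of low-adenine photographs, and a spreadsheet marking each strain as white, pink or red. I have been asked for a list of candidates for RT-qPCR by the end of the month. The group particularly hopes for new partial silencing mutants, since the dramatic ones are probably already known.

My instinct is to work through the pinks, but pigment may shift for unrelated reasons. Colour would do for severe mutants. For partial ones, middling growth without adenine should be roughly four times richer in known silencing genes.

I'll therefore repin onto PMG lacking adenine and wait about five days at 32°C, until sir2Δ pulls ahead of wild type. I'll sort growth into four grades, from strong to wild type, and take everything in the best two, even red strains. Pinkness earns no places. The evidence is thin, so I'll compare known-gene fractions across both readouts myself.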